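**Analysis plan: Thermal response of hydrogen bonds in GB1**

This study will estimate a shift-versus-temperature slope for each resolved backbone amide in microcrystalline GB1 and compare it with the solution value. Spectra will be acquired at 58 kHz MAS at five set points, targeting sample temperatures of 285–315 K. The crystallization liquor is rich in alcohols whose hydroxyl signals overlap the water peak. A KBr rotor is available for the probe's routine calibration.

**Rationale.** The temperature scale will be fixed before any slopes are fitted. KBr relaxation and shift temperatures can diverge by roughly 10 K in this region. Relaxation can also exaggerate the interval by half despite agreeing with the set points, making the crystals seem less responsive than the dissolved protein. Because evidence across laboratories is inconsistent, the operator must verify this locally.

**Measurements.** Three temperatures, in kelvin, will be obtained at every set point under experimental spinning and gas flows.

- Bromine T1, in seconds, will be converted by solving T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.
- The drift-corrected bromine shift, in ppm, will give T = T_ref − (δ − δ_ref)/0.025, referenced to a known temperature at slow spinning.
- Since water is obscured, sealed neat methanol will supply T = 409.0 − 36.54Δ − 21.85Δ², where Δ is its line separation in ppm.

**Decision rule.** Absolute values and spans will be assessed separately. Methanol will define the axis if another span lies within 2 K of its own, and outliers will not be averaged in. Without any agreeing pair, slopes will be given on all three scales. The report will state the discrepancies and acknowledge unmeasured radiofrequency heating of the protein.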